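Dear Student,

A trace of calcium remains in an ordinary "calcium-free" wash. That is probably enough to keep the human ion channel TRPM2 trapped in its inactive state, since a stronger calcium binder allows partial recovery. More generally, leaving something out of a recipe doesn't ensure that its effect is gone.

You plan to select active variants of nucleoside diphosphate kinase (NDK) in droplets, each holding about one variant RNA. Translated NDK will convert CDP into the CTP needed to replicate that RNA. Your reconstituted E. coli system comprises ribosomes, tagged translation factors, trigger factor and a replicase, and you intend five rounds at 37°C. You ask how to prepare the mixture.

Your selection also rests on a supposed zero, and whatever the surroundings contribute gets counted in that zero. Your droplet corresponds to the wash, and NDK carried over from E. coli to the leftover calcium. Dead variants would receive CTP and replicate, so good ones would seem to have little advantage.

The remedy differs, because you must remove the enzyme with whatever carries it. Trigger factor can keep high NDK activity after purification that cleans other proteins. Translation works without it, so leave it out along with purified NDK. Take every other tagged protein through two stringent affinity columns, and wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100. Expect less protein synthesis, and confirm that replication responds to NDK mRNA before starting round one.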